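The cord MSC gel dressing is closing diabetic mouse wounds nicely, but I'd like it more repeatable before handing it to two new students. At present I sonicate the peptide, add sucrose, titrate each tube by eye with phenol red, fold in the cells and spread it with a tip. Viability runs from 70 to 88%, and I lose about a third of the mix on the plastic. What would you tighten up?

I'd try dropping the titration if your peptide is PuraMatrix. Neutralizing first forms clumps and can kill cells, while sonicating those clumps weakens the coat.

1. Standardize stock sonication (say 30 minutes in a bath), then spin out bubbles.
2. Dilute 2.5% stock to 1.6 to 2% in sucrose (10% final). Fold in an equal volume of cells in HBSS, since MSCs generally tolerate the resulting pH 4 to 5 for an hour.
3. Fix the passage range, dose and number of folds. Apply within five minutes.
4. Mix in a low-binding tube and dispense a set volume by positive displacement pipette, or use a low dead space syringe. Make 15% extra.

Have each student produce three practice batches above 80% viability after dispensing. Skin wounds and cord MSCs may behave differently, so compare retention and closure with your current mix in the first mice. If yours wins, fix the base volume per lot with a micro pH electrode.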